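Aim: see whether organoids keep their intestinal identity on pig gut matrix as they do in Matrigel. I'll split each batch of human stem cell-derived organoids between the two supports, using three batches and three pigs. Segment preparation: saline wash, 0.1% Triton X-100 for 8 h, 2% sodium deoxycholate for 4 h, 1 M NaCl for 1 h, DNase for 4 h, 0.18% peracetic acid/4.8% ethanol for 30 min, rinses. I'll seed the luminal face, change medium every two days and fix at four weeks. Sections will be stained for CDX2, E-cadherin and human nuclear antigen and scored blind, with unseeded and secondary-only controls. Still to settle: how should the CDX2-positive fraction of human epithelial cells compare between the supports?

I expect the CDX2-positive fraction to be high and about the same on both supports, with most human epithelial cells showing nuclear staining at four weeks.

The organoids are already specified as intestine when they are split. CDX2 expression is then largely maintained by the cells' own regulatory network and the medium, so it doesn't depend on anything peculiar to Matrigel.

Could the preparation damage the matrix enough to change that? It would have to leave a surface on which the epithelium could not persist, or push the cells into another fate. Triton at 0.1% is mild, the deoxycholate exposure is only four hours, and the salt and DNase mainly clear nuclear material. Half an hour in dilute peracetic acid is a routine disinfection step. Some glycosaminoglycans and bound growth factors will be lost, but the collagen framework and much of the adhesive protein should remain, and the medium supplies soluble signals. The preparation can stay as written.

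Coverage may be patchier on the pig matrix, since the organoids have to attach and spread, but that mainly affects how many cells there are to score. I'll count CDX2-positive nuclei among cells positive for both human nuclear antigen and E-cadherin, which excludes organoid mesenchyme and any pig remnants, and compare supports within each batch. Similarly high fractions across the three batches would mean that the pig matrix maintains intestinal identity about as well as Matrigel.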